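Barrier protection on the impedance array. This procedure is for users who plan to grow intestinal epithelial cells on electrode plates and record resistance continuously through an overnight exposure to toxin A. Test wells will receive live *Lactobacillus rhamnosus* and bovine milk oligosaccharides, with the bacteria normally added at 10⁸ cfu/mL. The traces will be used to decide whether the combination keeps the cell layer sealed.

The usual approach is to run one generous inoculum, which can make an effective combination look inert. In T84 resistance assays, this pair protects best from a starting 10⁵ cfu/mL and fails above 10⁷. The optimum on electrode plates needs checking.

1. Prepare tenfold inocula from 10⁴ to 10⁸ cfu/mL, so that both the known peak and our routine dose are covered.
2. Run each with and without 5 mg/mL oligosaccharides, because bacteria alone favor a much heavier dose than the pair does.
3. Add them directly to the cells in antibiotic-free medium. Physical separation or penicillin–streptomycin abolishes protection.
4. Pretreat for 2 hours, then challenge for about 20. A steady trace without toxin does not demonstrate protection.
5. Include toxin-only, oligosaccharide-only and 20% MRS broth wells to show damage, the sugar's contribution and detectable protection. Since MRS protects, also test carried-over broth.
6. Retain wells that acidify, because protective cultures reach about pH 5.

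Adopt a lower inoculum if it protects better and does so again on repetition. Keep 10⁸ if it performs equally well.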